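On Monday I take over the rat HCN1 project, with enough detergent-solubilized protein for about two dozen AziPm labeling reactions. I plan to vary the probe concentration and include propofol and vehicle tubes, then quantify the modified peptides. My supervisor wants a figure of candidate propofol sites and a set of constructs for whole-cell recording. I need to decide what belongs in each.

The natural first move is to draw only the residues protected by propofol. That would probably erase S6, whose labeling in detergent is not clearly reduced by excess drug even though a probable propofol site sits next to it.

My figure will have two colors instead, one for protected adducts and one for reproducible but unresolved ones. Protected sites that label early in the titration and plateau get the first constructs, unless their domain is dispensable for the response.

I will reserve replicate tubes for 3 μM AziPm with 1 mM propofol or vehicle, provided labeling is measurable that low. A known protected voltage-sensor peptide will be my control, and I will fix the assay if it fails. A candidate that falls beyond the scatter moves up. S6 should persist, which will not tell me whether the probe binds more tightly, shares the pocket or merely sticks.

Either way, it stays in the figure. I will order constructs for unresolved sites wherever independent structural or functional evidence supports a nearby pocket, beginning beside S6.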